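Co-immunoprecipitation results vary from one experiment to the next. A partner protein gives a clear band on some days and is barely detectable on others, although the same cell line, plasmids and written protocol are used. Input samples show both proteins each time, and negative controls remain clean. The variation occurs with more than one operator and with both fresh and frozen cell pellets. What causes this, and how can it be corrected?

The likeliest cause is a weak complex that dissociates during washing, so small differences in timing and temperature change how much survives. First, reprobe good and bad IPs for the bait. Steady bait points to loss of the interaction, while variable bait points to capture or elution.

- If the bait is steady, standardise the washes. Use three ice-cold, one-minute washes with 150 mM NaCl and 0.1% NP-40, handle few tubes at once, and elute immediately.
- Cell state may be changing the interaction despite normal inputs. Fix the seeding density, passage range, feeding and harvest time, and add fresh phosphatase and protease inhibitors.
- Lysate concentration may differ, and dilution favours dissociation. Use the same volume at 1 to 2 mg/mL, one buffer batch and a fixed binding time, such as two hours at 4°C.
- If the bait varies, use one antibody lot, resuspend the beads before each dispense, and switch to magnetic beads to limit losses.

To separate these quickly, split one lysate between two operators, each comparing quick and prolonged washes. If recovery is consistent, process pellets from different harvests together to test cell state. Keep aliquoted pellets from a good batch as a reference for every run.

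If variation persists, crosslink PBS-washed cells with 1 mM DSP for 30 minutes, quench with 20 mM Tris, and elute in reducing sample buffer.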